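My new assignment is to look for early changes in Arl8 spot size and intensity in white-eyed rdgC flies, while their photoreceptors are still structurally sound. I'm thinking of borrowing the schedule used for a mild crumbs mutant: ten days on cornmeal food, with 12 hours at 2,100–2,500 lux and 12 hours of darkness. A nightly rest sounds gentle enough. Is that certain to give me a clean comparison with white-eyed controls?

No, it isn't. White-eyed rdgC flies can show damage within four to ten days on cycles of only 1,200–2,000 lux. With ten brighter days, I could be measuring degeneration and calling it an early lysosomal change.

The schedule does solve a real problem in the mild crumbs mutant. Without light its Arl8 difference vanishes, and under nonstop bright light the controls develop clusters as well. Either could be a risk for my comparison, but I don't yet know whether rdgC has an early Arl8 phenotype at all.

That calls for a pilot. I'll put mutants and controls on 12-hour days with dark nights for five days, at our ordinary brightness and at 2,100–2,500 lux, with the meter beside the vials. I'll stain for Arl8 and actin, code the slides, and take one value per fly. Even five days may be too long, so I'll look at the rhabdomeres first and cut the time or brightness if they are deteriorating.

Should intact eyes show no difference, I'll check control Arl8 alignment and dietary carotenoids before trying longer or changing markers. I'll commit only to the dimmest condition that distinguishes the genotypes and preserves the rhabdomeres.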